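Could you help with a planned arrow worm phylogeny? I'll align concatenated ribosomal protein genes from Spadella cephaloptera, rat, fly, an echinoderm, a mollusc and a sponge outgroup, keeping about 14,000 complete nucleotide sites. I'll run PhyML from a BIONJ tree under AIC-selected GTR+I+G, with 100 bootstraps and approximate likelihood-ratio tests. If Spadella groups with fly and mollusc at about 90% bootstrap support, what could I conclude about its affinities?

My first thought is that BIONJ could join fast-evolving lineages and leave the search stuck nearby. But six taxa allow only 105 unrooted trees, all within a few rearrangements of one another, and 14,000 sites should give the search a clear direction. Trapping is unlikely, and I could simply score all 105.

Model bias deserves more weight, because third codon positions will be largely saturated at this depth, and GTR+I+G assumes a common base composition. Bootstraps would not expose that. A long Spadella branch could be drawn towards the sponge or the fly. The result shows no pull to the sponge, while a pull to the fly would chiefly make me distrust that particular pairing. To create the whole grouping, it would have to override the conserved first and second positions, which is possible but less likely. An amino acid analysis would be a cheap check.

I would conclude that these genes give reasonably strong support for protostome affinities of Spadella, as opposed to a place with the deuterostomes. With only one ecdysozoan and one lophotrochozoan, I could not reliably say whether arrow worms belong within either group or are sister to both.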